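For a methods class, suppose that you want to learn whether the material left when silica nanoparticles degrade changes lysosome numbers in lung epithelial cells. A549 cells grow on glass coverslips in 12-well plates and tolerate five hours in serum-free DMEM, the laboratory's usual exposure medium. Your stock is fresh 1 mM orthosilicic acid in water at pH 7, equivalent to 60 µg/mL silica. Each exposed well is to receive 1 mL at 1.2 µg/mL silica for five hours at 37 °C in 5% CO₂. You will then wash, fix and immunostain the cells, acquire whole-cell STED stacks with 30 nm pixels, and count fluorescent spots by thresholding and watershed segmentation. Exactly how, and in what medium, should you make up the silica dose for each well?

The dilution is 60/1.2 = 50-fold, so each well needs 1,000/50 = 20 µL of stock, giving 1,000 µM/50 = 20 µM silicic acid.

Polymerisation could turn this into a particle exposure, but your fresh stock is below the roughly 2 mM solubility of amorphous silica, and dilution favours the monomer further. The added water dilutes the medium by only 20/1,000 = 2%, which a vehicle control matches, and so little of a weak acid will not shift the pH.

Serum withdrawal can alter autophagy and lysosomes even when cells tolerate it. However, DMEM still supplies amino acids and glucose, the controls share the withdrawal, and serum would add undefined material. The usual medium is reasonable.

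The coverslip is harder to dismiss, because glass in warm, slightly alkaline medium can release the very substance you are testing. Your dose is only 1.2 µg per well. An 18 mm coverslip has about 2 × π × 0.9² ≈ 5 cm² of surface, so losing just one nanometre releases 5 cm² × 10⁻⁷ cm × 2.5 g/cm³ = 1.25 µg of glass, mostly silica. The actual loss in five hours is unknown, but it could rival your dose. Matched coverslips would not solve this, because the controls would also be exposed, possibly hiding an effect.

I would make each dose just before use in polypropylene, mixing 20 µL of stock into 980 µL of warm, CO₂-equilibrated, serum-free DMEM that has been stored in plastic. Replace the well's medium with it, and give controls 20 µL of water in 980 µL of the same DMEM.

As the one precaution, first measure dissolved silicon in medium incubated for five hours with and without a coverslip, and switch to STED-compatible polymer coverslips if the glass adds an appreciable fraction of 20 µM. I am confident that the recipe adds the intended monomeric dose, but unsure that controls on glass would be nearly silica-free.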